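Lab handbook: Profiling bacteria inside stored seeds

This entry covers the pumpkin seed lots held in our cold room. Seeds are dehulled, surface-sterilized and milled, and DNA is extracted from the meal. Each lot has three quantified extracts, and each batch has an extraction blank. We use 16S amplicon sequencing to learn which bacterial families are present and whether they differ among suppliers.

Seed extracts are overwhelmingly plant DNA, so general primers may return little except plastid and mitochondrial reads. Steps 1 to 4 matter most.

1. Sequence a pilot without blockers. Use the V5–V7 primers 799F/1193R, which discriminate against chloroplasts, and excise the bacterial band to exclude the longer mitochondrial product.

2. Classify the reads and calculate f = bacterial reads / total reads. A gel cannot settle this, because plastid and bacterial products have similar lengths. Outcomes differ among labs and tissues, with host reads nearly vanishing or exceeding 90%. If they are low, go to step 8.

3. Obtain pumpkin small-subunit rRNA sequences for whichever organelles persist, sequencing the cultivar if needed. Align them with the primers and diverse bacteria to find host-specific sites.

4. Design blocking oligos matching those sites exactly and bacteria poorly. Add a 3′ C3 spacer so polymerase cannot extend them, and aim for a melting temperature above the primers'. They need not overlap a primer site. One blocker may suffice if only mitochondria persist.

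5. Add blockers to the first PCR, where host products first accumulate. Use a 25 µL high-fidelity reaction with 0.2 µM of each primer and about 25 ng of DNA to limit cycling. Try a five- to tenfold blocker excess, then tune concentration and annealing temperature together.

6. Bead-clean, size-select and then index, since blocking is incomplete.

7. Sequence about three extracts with and without blockers, alongside a blank, and recalculate f. Evidence on bias is thin, so compare the pairs at equal bacterial depth using weighted UniFrac and PERMANOVA, and look for lost taxa.

8. Find the bacterial depth D where rarefaction curves flatten. Budget at least D/f quality-filtered reads using the lowest f. For example, D = 10,000 and f = 0.2 require 50,000 reads per sample.

9. Keep one region and protocol for every lot, because primer choice strongly affects apparent composition.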